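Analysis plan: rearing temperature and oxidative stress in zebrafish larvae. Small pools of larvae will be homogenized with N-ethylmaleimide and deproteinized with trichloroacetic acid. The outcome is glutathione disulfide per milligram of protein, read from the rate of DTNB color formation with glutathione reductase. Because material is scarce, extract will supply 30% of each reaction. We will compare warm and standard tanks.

Excess N-ethylmaleimide will be removed by three extractions, each with five volumes of 1-octanol, discarding the upper phase. No evaporation is required. At this extract fraction, the customary dichloromethane would roughly halve the reductase rate, and chloroform or ethyl acetate would be worse, whereas octanol preserves about 95%. Standards will be processed identically, although matching alone cannot recover lost sensitivity. Because this procedure comes from human blood, we will first verify precision and spike recovery in larval extract and compare a processed standard with one in plain buffer.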